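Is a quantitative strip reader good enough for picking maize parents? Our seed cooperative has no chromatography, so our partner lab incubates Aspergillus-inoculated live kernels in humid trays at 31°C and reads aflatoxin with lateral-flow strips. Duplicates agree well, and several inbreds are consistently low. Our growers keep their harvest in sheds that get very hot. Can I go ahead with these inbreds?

You could end up calling an inbred resistant when it offers no protection in those sheds, however accurate your reader is. Kernels that restrict aflatoxin at 31°C can lose that ability at 35°C, while the mould carries on contaminating them. Ask for parallel trays of your favourites and checks at 31°C and about 35°C, guided by shed temperatures, with all else equal. Keep the inbreds whose worse average is lowest, and look for other germplasm if all fail. Evidence on how common this is remains thin, so retest every one.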